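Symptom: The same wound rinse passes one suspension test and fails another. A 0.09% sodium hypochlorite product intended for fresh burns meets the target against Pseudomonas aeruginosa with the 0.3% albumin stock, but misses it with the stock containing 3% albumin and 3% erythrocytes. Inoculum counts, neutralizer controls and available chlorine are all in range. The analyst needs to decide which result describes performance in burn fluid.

Explanation: Possibly neither does. Killing in equally diluted acute exudate tends to fall between these results, and can be logs away from either. Sparse albumin lacks the protein fragments thought to drain chlorine in exudate, whereas red cells may remove too much. Similar total protein is therefore no reason to trust the heavier load.

Action: Add a third condition in which the suspending medium provides peptides. Dissolve 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride per litre, set the pH to 7.2 and sterilize. Take up the cells in this broth and mix with an equal volume of 3 g/L bovine serum albumin. Two minutes later, add rinse to make up 80% of the final volume, leaving peptone at 2 g/L and albumin at 0.3 g/L. Stop samples in neutralizer after 1, 5 and 15 minutes.

Interpretation: Report this as the closer estimate, beside both standard results. It has had little independent checking, so confirm it with pooled, sterile-filtered burn fluid where available.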